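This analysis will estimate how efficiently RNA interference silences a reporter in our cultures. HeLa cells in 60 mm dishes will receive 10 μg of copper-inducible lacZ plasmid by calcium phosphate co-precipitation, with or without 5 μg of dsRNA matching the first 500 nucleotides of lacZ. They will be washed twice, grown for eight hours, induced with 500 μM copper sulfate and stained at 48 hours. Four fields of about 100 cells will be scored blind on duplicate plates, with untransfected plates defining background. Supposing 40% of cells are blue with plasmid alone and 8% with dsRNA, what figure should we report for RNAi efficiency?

The arithmetic gives (40 − 8)/40, or 80% fewer blue cells, but I want to follow what a HeLa cell experiences before naming that figure. In the first hours it takes up precipitate containing plasmid and a 500 base pair RNA duplex. To a human cell, that duplex looks like viral infection. Double-stranded RNA longer than about 30 base pairs can activate PKR, which phosphorylates eIF2α and stalls translation. It also activates oligoadenylate synthetase and hence RNase L, and it can induce interferon. None of this depends on the lacZ sequence.

Washing does not remove RNA already inside, so the response develops during the eight-hour wait. When copper arrives, the cells that received the most plasmid have generally also received the most dsRNA and are least able to make β-galactosidase. By 48 hours some will probably have died and detached, leaving untransfected neighbours to be counted. Could this explain a fivefold drop? With micrograms of long dsRNA in HeLa cells, it could readily explain all of it. Some true silencing may occur, but neither untransfected plates nor blind scoring can separate it out.

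I also wonder whether 50% more nucleic acid changes the precipitate and reduces plasmid delivery. That could contribute, though I expect it to matter less than the antiviral response.

I would therefore report no RNAi efficiency from this design. The result is an 80% reduction in stained cells, probably largely nonspecific. To measure RNAi, I would use roughly 21-nucleotide lacZ siRNAs against an equal dose of non-targeting siRNA, and normalise β-galactosidase activity to a co-transfected unrelated reporter. If the long RNA must be tested, I would add an unrelated dsRNA of equal length and mass, which I expect would also sharply reduce the blue count.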